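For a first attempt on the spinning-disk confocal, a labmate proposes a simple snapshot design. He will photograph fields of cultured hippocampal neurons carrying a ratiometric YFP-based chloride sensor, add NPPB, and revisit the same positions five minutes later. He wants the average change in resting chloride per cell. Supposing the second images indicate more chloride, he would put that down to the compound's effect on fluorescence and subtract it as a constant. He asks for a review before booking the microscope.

The subtraction is the step to change, because it could remove the very quantity he wants. NPPB drives the resting signal upward in cultured hippocampal neurons, and taking snapshots does not alter what the drug does to them. Lowering bath chloride removes the increase. The basis for that is slim, a small number of cells without parallel pH recording, yet it makes an untested artifact correction unsafe. A blocker can leave some entry routes open, so a chloride gain is physically reasonable.

He should take reference images over at least 4 minutes in matched vehicle before adding the drug. His five-minute revisit allows enough settling time. He should then duplicate the whole schedule on sister coverslips in gluconate saline containing 8 mM chloride, comparing each cell with its own reference in that saline. An increase there would send him to pH and optical checks.

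The expected result is an increase in normal saline only. He should book time for both baths and report that pattern, unsubtracted, as a probable chloride rise.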